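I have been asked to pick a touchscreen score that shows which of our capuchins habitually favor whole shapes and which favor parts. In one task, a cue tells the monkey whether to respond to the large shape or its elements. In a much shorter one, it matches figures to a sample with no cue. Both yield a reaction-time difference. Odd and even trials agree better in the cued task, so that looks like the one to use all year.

Test the monkeys on two days before choosing. Temporary states affect both halves of a session, so my ranking could reverse. In people, directed bias is internally consistent yet retests around 0.3-0.4, while matching can tentatively reach 0.7. Monkeys may differ.

I will correct each session's split-half h to R = 2h/(1+h), calculate stability = retest/√(R₁ × R₂), and bootstrap animals. The short task's split-half is too uncertain to set a ceiling, even corrected. If its retest equals or exceeds that low value, I will add trials before discarding it.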